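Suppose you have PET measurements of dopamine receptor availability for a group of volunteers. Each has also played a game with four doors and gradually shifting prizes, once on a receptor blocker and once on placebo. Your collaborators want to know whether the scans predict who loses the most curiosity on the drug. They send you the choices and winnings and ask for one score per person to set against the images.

Everything in that brain correlation depends on what your score contains. You might fit an uncertainty bonus, add a bonus for repeating the last door, and export the drug difference. But people also return to doors from three or four turns ago, win or lose. Those doors are familiar, so your model calls this low curiosity. Someone who loses both habit and curiosity can score as unchanged, and your receptor map may partly be a map of habit.

So give habit a fading memory. Start each door's H at zero, and after every turn move it a fraction α toward one if chosen, or toward zero otherwise. Make choice probability proportional to exp[β(μ + φU + ρH)]. Here μ is the Kalman estimate of the prize, and U counts the different doors opened since this one. That count is a provisional choice, so cross-validate it against Kalman uncertainty.

Now let the drug shift all four parameters hierarchically, including both ρ and logit α. Simulate people whose habits alone change, and confirm that φ stays put. Check that individual φ shifts are recoverable. Only then relate them, with their uncertainty, to the scans.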